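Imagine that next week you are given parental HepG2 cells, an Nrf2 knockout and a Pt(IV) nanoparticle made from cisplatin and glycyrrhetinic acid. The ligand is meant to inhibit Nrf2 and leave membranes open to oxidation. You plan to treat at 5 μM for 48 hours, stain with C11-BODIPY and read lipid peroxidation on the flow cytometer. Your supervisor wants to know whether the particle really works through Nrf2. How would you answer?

Most of us would delete the target, watch the response vanish and declare the mechanism proved. That assumes both lines receive the same amount of active drug. But Pt(IV) must be reduced to release its payloads, and you have deleted a regulator of the cell's reductants.

Expect roughly a fourfold rise in the parent and nothing above the knockout's already high baseline, while free cisplatin raises the signal in both. Slower activation is the likely reason. Lower uptake or target loss could also explain it, because the particle, unlike cisplatin, enters by endocytosis, carries an inhibitor and brings about ten times more platinum into parental cells.

So what do you do? First, run vehicle, particle and cisplatin together in your own two lines, because labs get different answers on how strongly knockouts respond to cisplatin and whether Pt(IV) needs glutathione. Add free ligand and cisplatin plus ligand at matched doses, and show baselines beside fold changes. Should both drugs fail in the knockout, look for an assay ceiling or general resistance.

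When only the particle fails, you need the step that matters most. Harvest each genotype at several times. Measure total cellular platinum for uptake, then intact prodrug and freed ligand by liquid chromatography–mass spectrometry for release. Comparable values support dependence on Nrf2. Lower values in the knockout mean you must match active-drug exposure and ask again.

Could a glutathione kit spare you this work? No. You can expect about half the normal level, but reduction can depend on protein cysteines, so neither a low nor a normal reading settles anything. Overexpressing Nrf2 is a workable second test, although a smaller response might just reflect general antioxidant protection.

Until you have uptake and release in hand, tell your supervisor only that the response is absent in the knockout.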